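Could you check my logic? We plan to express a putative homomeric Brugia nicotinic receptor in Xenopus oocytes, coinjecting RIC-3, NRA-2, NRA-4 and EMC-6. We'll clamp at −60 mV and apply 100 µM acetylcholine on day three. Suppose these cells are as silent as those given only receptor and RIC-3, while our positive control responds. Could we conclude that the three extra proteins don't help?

You would be judging three candidates by one mixture, which assumes that none can cancel another's benefit. But overexpressed helpers can get in each other's way, possibly because an incomplete set derails assembly, or because their messages compete for translation.

Here, any of your three additions might support a small current that vanishes in company. You would then dismiss the very protein you need, and the positive control wouldn't warn you.

Accessory proteins aren't additive in oocytes, so silence would count against that mixture only. Keep receptor plus RIC-3 as your baseline and add NRA-2, NRA-4 and EMC-6 in separate groups, splitting even the two NRA partners. Use 12.5 ng of each cRNA in 50 nL and record 12 to 15 oocytes per group on the same day. Confirm the winner in another batch, and accept a combination only if it beats that single addition.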